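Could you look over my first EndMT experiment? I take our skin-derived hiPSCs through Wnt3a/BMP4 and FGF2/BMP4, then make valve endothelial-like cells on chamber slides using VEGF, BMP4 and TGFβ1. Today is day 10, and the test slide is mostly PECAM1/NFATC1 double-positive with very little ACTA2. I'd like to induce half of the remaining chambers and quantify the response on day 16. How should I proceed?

I would remake the cells, unless you already know that they stay endothelial for six more days. Today's slide cannot show that. After your cocktail, untreated cells can slide toward a mesenchymal state and make induction look feeble, likely because BMP4 and TGFβ1 encourage EndMT themselves.

Keep your progenitor stage. At day 4, put 100,000 cells/cm² onto Matrigel in E6 plus 100 ng/mL VEGF-165, with one day of 10 µM Y27632. VEGF is the only specification factor you need. Change the medium every two days.

At day 10, collect reference chambers and leave the controls in undiminished VEGF. For induction, replace it with 100 ng/mL FGF2 plus 50 ng/mL TGFβ1.

At day 16, examine the controls first. They should still resemble the reference, with cobblestone morphology, PECAM1, nuclear NFATC1 and no large gain in COL1A1, POSTN, CDH2 or TWIST1. Around 15% ACTA2 positivity is expected.

Labs disagree on how soon drift appears, and this recipe is based on one line, so stain today's leftover chambers over time alongside your new batch.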